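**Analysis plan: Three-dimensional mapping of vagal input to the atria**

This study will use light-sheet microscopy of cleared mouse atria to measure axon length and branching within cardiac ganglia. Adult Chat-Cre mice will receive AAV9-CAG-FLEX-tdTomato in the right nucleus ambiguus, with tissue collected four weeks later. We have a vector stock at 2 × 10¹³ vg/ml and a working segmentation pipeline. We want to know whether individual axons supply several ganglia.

The natural first choice would be undiluted virus, to make fibers bright throughout thick tissue. However, ventrolateral medullary AAV injections can produce sudden toxicity at two to three weeks. That would endanger the animals and could leave only a selected group of survivors for analysis.

We will therefore mix one part stock with nine parts cold sterile PBS. Three 50 nl deposits, about 300 µm apart along the nucleus, will deliver 2 × 10¹² vg/ml × 150 nl × 10⁻⁶ = 3 × 10⁸ vg. The pipette will rest five minutes after each.

A four-week pilot will address two uncertainties: no tolerated threshold has been defined, and the limited evidence for low-dose labeling comes from immunostained sections. We will check cleared tissue against such sections, staining both for tdTomato and PGP9.5. Weak signal will prompt better staining and imaging first.

Weight, respiration and activity will be scored daily against predefined humane endpoints. Late deterioration will trigger dose reduction, and all losses will be reported. Inclusion requires labeled ChAT-positive ambiguus neurons and an unlabeled dorsal motor vagal nucleus.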